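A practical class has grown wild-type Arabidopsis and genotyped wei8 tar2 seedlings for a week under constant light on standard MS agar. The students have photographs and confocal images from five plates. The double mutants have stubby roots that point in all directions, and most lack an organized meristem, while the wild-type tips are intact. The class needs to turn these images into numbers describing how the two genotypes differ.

Measure the existing images and compare the genotypes directly. The reasoning follows from how a root comes to look abnormal.

A root needs auxin to maintain its meristem and steer downward. A small loss of synthesis may leave both functions nearly intact, so what you see depends on growth conditions. That is why wei8 alone can look healthy in routine culture, yet fail on vertical plates given three dark days and then four light days. These seedlings also lack TAR2, however, and their defects are already plain. Nothing needs unmasking, so there is no reason to regrow them.

Each measurement follows from one function. Growth lays down a path, whose traced length is L. Steering determines how much of that path becomes downward distance, D, from base to tip. Dividing by length gives the vertical growth index, D/L, which equals one for a straight descent and falls with wandering. Failed maintenance leaves a disorganized tip, so divide the number of degenerated meristems by the number examined.

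Summarize each quantity by genotype within each plate, and report the plate orientation and lighting alongside the differences.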